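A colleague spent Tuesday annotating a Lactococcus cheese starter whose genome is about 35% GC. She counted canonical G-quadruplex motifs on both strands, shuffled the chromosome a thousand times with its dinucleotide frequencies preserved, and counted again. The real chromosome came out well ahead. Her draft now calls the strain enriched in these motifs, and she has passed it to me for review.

Repeat the shuffle inside 1-kb windows, and let that result decide the claim. Cut the chromosome into non-overlapping windows, shuffle each with dinucleotides preserved, rejoin them in order, and scan both strands. Do this about 1,000 times.

The reason is that motifs in low-GC genomes often sit in G-rich patches extending a kilobase or more. Chance matches climb steeply with guanine content, so spreading those guanines across the chromosome sets the expectation too low. Even a very large excess can come entirely from this.

For both nulls, report raw counts, log2((observed + 0.5)/(null mean + 0.5)), and p = (1 + shuffles reaching the observed count)/(1 + total shuffles). Try 200-bp windows too, since 1 kb is not a proven optimum, but remember that small windows can absorb real signal.

If the excess disappears at 1 kb, the draft should say that local composition accounts for the count, which leaves function open. If it persists, she can claim enrichment, though selection and folding would each need their own evidence.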